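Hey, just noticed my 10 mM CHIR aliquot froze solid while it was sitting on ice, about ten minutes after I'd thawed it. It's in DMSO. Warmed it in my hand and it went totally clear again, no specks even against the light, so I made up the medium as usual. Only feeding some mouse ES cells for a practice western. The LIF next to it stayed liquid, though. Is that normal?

Yes, that's completely normal. DMSO freezes at about 18.5°C, so it goes solid on ice, while your LIF is in an aqueous buffer that stays liquid there. The CHIR went fully clear again, so it's dissolved, and one extra freeze won't have hurt it. Go ahead and feed your cells.

Next time, keep the CHIR at room temperature while you work and leave just the LIF on ice.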